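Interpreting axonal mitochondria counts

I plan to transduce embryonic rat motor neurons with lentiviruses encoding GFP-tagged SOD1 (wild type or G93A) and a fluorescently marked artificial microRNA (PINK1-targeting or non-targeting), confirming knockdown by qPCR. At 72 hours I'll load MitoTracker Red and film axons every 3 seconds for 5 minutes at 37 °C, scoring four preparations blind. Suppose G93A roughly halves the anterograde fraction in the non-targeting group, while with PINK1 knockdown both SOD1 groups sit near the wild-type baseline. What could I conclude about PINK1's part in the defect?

Let's draw the four groups as a square. G93A halves anterograde movement on the non-targeting side, and that gap closes on the knockdown side.

Could expressing an artificial microRNA itself distort transport? It could burden the cell's RNA processing, but all four groups carry one, and we still see the defect with the control. To fake a rescue, the effect would have to be specific to the PINK1 construct. An off-target action could be, but it would need to cancel a twofold defect while sparing wild type, which is less likely than an effect through PINK1.

Could knockdown simply boost transport everywhere? Then we'd expect the wild-type group to rise too, and it stays at baseline. The result also fits known biology, since PINK1 and Parkin promote loss of Miro, which links mitochondria to kinesin.

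So we can reasonably conclude that PINK1 is required for most or all of the G93A anterograde defect in these neurons at 72 hours, while normal PINK1 levels aren't needed for baseline transport. A second targeting sequence would strengthen that assignment. We haven't shown that G93A directly activates PINK1, or that the moving mitochondria are healthy.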